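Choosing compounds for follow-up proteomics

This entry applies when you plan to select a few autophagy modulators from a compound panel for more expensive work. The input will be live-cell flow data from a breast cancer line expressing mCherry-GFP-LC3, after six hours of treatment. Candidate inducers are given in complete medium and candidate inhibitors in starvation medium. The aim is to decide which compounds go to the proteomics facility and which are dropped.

1. Do not discard compounds on the colour ratio alone. Several inducers and inhibitors push GFP and mCherry the same way, and six-hour starvation lowers them almost equally in MCF-7. Division can therefore make real activity look negligible.

2. Qualify your line, as findings vary from one laboratory to another. Examine both channels and their ratio after six hours, fed and starved, with and without 0.1 μM bafilomycin A1. With stable mCherry, rank by ratio and inspect both channels for each compound. With a bafilomycin-sensitive decline that flattens the ratio, follow steps 3 to 5.

3. Apply the whole panel to cells carrying mCherry-GFP without LC3 as well. Compounds can alter fluorescence nonspecifically, and this is one practicable way to adjust for that.

4. Express each channel's mean relative to vehicle in the same line and medium, so that inducers have a fed baseline and inhibitors a starved one. Divide the LC3 result by the no-LC3 result and subtract from one.

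5. Review the green and red scores separately, since some drugs at high doses lower only GFP. Send reproducibly positive compounds forward as candidate inducers, and reproducibly negative ones as candidate inhibitors.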